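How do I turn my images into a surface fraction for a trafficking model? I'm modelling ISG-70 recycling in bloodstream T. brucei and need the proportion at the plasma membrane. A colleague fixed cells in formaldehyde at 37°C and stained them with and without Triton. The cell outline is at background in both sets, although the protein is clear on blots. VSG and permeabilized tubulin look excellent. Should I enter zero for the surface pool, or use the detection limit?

Either value would build a probable false negative into every rate you fit. Warm fixation can eliminate ISG-70 staining, apparently because the VSG coat gets cross-linked above it. Triton doesn't dissolve cross-linked protein, and both your controls stain regardless. These images cannot even give you an upper bound.

Ask for new samples, chilled before any formaldehyde is added. Your colleague should quench the culture in five volumes of ice-cold PBS at pH 7.5 with 10 mM glucose and 40 mM sucrose, then pellet and wash at 4°C. The cold resuspended cells get an equal volume of cold 6% paraformaldehyde for ten minutes at 0°C. Two washes follow, then attachment to poly-lysine, an hour in 5% BSA with 0.1 M methylamine, and staining.

Image these beside warm-fixed cells, with and without 0.1% Triton, at matched settings. An outline that requires cold but no detergent points to a shielded surface pool. The evidence for this approach is only qualitative, so don't assume it reaches every molecule. Check your fraction by non-penetrating labelling, such as surface biotinylation, before fitting.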